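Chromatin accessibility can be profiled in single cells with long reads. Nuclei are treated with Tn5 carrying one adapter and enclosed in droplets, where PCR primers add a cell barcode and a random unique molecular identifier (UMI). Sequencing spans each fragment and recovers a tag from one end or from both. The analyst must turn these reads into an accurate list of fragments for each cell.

The usual approach treats the ends as independently primed, so that UMIs of length L match with probability 4^(−L), but this overlooks the complementary adapters on each strand. These probably pair into a transient hairpin, letting an untagged 3′ end copy the strand's own barcode and UMI. Expect most dual-barcode reads, roughly four in five, to match. They are normal products, and rejecting them can cost half the usable data.

Reverse-complement one tag, reconcile the cell barcodes, and set aside irreconcilable pairs. Plot the edit distance between each read's UMIs, then choose a cutoff that includes the zero peak and its error shoulder but admits few pairs shuffled within cells. Let the two UMIs correct each other only when they pass. Keep unmatched and single-barcode reads too. Deduplicate by cell barcode and insertion coordinates, since repeated priming could give one fragment several UMIs.

The mechanism is inferred from read structure, and the proportion rests on mammalian cells on one platform. Measure your own, and confirm that matched reads have diverse UMIs and align once.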